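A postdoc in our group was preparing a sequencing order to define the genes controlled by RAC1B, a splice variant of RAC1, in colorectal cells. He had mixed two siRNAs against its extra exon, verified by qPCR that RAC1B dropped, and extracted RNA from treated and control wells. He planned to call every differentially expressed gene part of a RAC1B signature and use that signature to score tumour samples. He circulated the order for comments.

Most people would start by aligning the siRNAs to ordinary RAC1 and, finding no match, send off the samples. That leaves the signature's meaning unsettled. An siRNA confined to one isoform often raises or lowers the others reproducibly. The direction differs among siRNAs, and the change is usually smaller than the target's. His list could therefore include responses to altered ordinary RAC1, and mixing the siRNAs conceals what each does.

I recommended the following work before sequencing.

First, he should transfect siRNAs individually, using four if the short exon allows, since even two can agree misleadingly. He needs a non-targeting control, another independent control transfection, a pool against all RAC1 transcripts and, if feasible, a knockdown of ordinary RAC1 alone.

Second, and most importantly, he should run qPCR for both isoforms and a shared exon for every siRNA.

Third, he should use 2^(−ΔΔCt) to obtain T for RAC1B and S for ordinary RAC1, and record T/S beside them.

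Fourth, he should perform three independent transfections and trust shifts that recur above control noise. The shared exon should come close to fT + (1 − f)S, where f is RAC1B's baseline share of the transcripts.

Fifth, he should sequence samples in which RAC1B falls both outright and relative to its sibling. Sibling movement alone is no reason for exclusion, but similar falls amount to whole-gene knockdown.

Finally, he should compare each candidate gene with T, S and T/S. The strongest members respond consistently whether S rises or falls, and behave differently after sibling knockdown. The rest may reflect the sibling or off-target effects. Absence from the whole-gene response does not rule a gene out.

The supporting evidence spans few genes and conditions, so only this pilot will show whether, and how far, ordinary RAC1 moves.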